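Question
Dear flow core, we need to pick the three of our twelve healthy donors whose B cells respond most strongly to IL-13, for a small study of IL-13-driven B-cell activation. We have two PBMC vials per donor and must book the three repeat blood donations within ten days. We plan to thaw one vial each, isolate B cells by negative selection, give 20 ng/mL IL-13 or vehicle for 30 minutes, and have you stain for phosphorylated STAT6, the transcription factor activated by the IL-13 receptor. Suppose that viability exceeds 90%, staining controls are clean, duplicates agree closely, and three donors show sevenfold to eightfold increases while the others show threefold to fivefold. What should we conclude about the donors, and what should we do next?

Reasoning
High viability, clean controls and close duplicates make dying cells, staining failure and pipetting noise poor explanations for the gap. Three samples evidently give larger STAT6 fold increases. Booking those donors assumes that this ranking predicts B-cell activation, which has not been measured.

The assumption could fail in a plausible way. Phosphorylation at 30 minutes under a high dose largely reports receptor and kinase capacity. Activation develops over a day or more and also depends on signal duration, SOCS feedback and the accessibility of target genes. A fourfold rise might already saturate transcription, leaving an eightfold donor with no advantage. The ratio also rests on a small vehicle signal, much of it background. A stimulated intensity of 800 is eightfold over 100 but fourfold over 200, and duplicates would reproduce either faithfully.

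Cell composition offers another route. As a matter of known B-cell biology, naive and memory cells differ in IL-13 receptor expression, and their proportions vary among healthy people. That could produce a real difference in bulk response, however, so it does not by itself disqualify a donor for a study of total B cells.

In favour of the simple reading, STAT6 is required for the main IL-13 responses, so some correlation is likely. That would comfortably separate responders from nonresponders. Here all twelve respond, and the task is to find the top three across a roughly twofold spread from one thaw. Misranking is a substantial risk, though not an established fact. The remaining vials allow a direct test well within ten days, whereas repeating the phosphorylation stain would leave the question open.

The three donors should therefore be regarded as provisional high signallers. The next step is to thaw the second vial from all twelve, culture isolated B cells with IL-13 or vehicle for about 48 hours, and measure CD23, a known STAT6-dependent activation marker, on live cells. The donations should go to the three with the largest increase over vehicle, calculated as a difference, with phosphorylated STAT6 used to break ties.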